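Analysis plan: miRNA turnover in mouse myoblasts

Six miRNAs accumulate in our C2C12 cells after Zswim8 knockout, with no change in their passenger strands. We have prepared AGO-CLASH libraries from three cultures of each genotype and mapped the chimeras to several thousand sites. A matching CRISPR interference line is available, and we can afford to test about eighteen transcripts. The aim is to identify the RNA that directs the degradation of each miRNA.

We will rank eligible sites by their predicted binding energy with the miRNA's 3′ region alone, using RNAhybrid and placing the most negative first. Extensive pairing there changes AGO's conformation and promotes degradation. Chimeras will serve only as evidence of binding, because ordinary targets that are well expressed or readily ligated can outnumber a trigger.

To determine eligibility, we will extend peaks about 10 nucleotides upstream and predict each duplex. Sites must lie in a UTR or noncoding RNA, match the seed perfectly, have no more than seven consecutive mismatches after it, and pair at least six consecutive bases among the miRNA's final 13. Both paired segments must have positive vertebrate phyloP scores.

This approach has had mixed success across laboratories, so we will check where known triggers fall before selecting three expressed candidates per miRNA. A hit requires two guides that raise the miRNA while sparing its passenger. We will then delete each hit's site, with and without ZSWIM8. Any remaining response to ZSWIM8 loss will prompt combined deletions.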